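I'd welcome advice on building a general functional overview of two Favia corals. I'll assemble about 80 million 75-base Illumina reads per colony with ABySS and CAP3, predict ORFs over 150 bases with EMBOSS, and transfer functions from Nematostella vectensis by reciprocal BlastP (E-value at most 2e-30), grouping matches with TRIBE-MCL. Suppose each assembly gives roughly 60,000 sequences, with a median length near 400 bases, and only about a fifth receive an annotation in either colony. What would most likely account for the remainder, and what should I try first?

BlastP scores depend on alignment length as well as similarity. A 400-base contig encodes at most 133 amino acids, and reaching 2e-30 over that span takes roughly 50% identity. Many contigs will be partly or wholly untranslated sequence, and 150-base ORFs often arise by chance. Reciprocal best matching also discards extra fragments of genes already matched.

Most of your remainder is therefore likely to be short, redundant or noncoding sequence meeting a strict filter, along with algal transcripts if the tissue held symbionts.

Would a stony coral reference do much better? It would recover some coral-specific and fast-evolving genes, but many lack known functions to transfer, and the conserved proteins behind a general overview are well represented in Nematostella. Your 12,000 or so annotated sequences are a reasonable basis for that overview.

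First, plot the fraction annotated against ORF length, which should rise steeply. Then rerun the unmatched sequences with one-way BlastX at about 1e-5, treating new assignments as provisional. If you need more, collapse redundant contigs and improve assembly contiguity.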